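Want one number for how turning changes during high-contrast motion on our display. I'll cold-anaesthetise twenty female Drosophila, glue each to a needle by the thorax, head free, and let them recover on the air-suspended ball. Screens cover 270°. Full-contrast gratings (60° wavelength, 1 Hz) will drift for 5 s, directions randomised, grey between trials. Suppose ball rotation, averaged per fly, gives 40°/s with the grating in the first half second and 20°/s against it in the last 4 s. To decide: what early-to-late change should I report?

Reading turning from a ball relies on an animal that walks well when tethered and can rotate the ball easily. The method is well established for Drosophila, so recovered flies meet those requirements. Equating displayed motion with retinal motion also assumes fairly stationary eyes, and my flies have free heads.

Could that create the reversal? The grating moves at 60°/s, covering 300° per trial, whereas the head can yaw only roughly 15–20° either way. Head tracking could reduce retinal slip briefly and influence the early magnitude, but it cannot outrun the grating for four seconds. Any resets would add slip in the grating's direction. Head movement is therefore part of the response, and an implausible source of sustained reversed input.

A fixed turning bias should cancel when I align and average the two stimulus directions. Fatigue alone would bring turning towards zero without changing its sign.

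Taking the fly's turning with the grating as positive, I would report a late-minus-early change of −20 − (+40) = −60°/s. This describes a reversal from following the grating in the first 0.5 s to turning against it in the last 4 s, in head-free flies on this display.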